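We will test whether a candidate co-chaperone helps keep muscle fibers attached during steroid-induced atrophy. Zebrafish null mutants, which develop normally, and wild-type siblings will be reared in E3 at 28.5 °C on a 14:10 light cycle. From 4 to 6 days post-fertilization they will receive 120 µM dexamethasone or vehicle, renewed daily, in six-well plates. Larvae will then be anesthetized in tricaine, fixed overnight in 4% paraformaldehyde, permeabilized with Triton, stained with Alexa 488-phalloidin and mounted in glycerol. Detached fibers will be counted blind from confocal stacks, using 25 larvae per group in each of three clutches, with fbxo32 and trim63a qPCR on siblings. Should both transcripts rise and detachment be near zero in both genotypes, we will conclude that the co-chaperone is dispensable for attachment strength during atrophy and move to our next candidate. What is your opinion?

The proposed conclusion rests on seeing nothing, so it matters whether a larva with weakened attachments would necessarily show detached fibers under these conditions.

Failed drug delivery is a small concern, since dexamethasone is renewed daily and induction of fbxo32 and trim63a would show that the atrophy program has been engaged, even though it does not measure fiber shrinkage. Poor staining is also unlikely to hide the phenotype. Phalloidin shows retracted fibers clearly, and uneven penetration would be apparent in the stacks. Maternal protein could mask an early requirement, but it should be largely depleted by four to six days. Normal development is helpful because it means that any later damage would not be confused with malformed muscle.

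The difficulty is that fibers detach only when the force on them exceeds what their attachments can bear. Larvae in six-well plates swim in brief, undemanding bouts, and steroid treatment may reduce both their activity and the force their muscles generate. They are then anesthetized and fixed without ever being made to contract hard. A mutant could have lost much of its mechanical reserve and still remain intact. Severe attachment defects appear during spontaneous movement, but a co-chaperone that maintains proteins under stress is just the kind of factor whose absence may show only under load. Both transcripts would rise, both genotypes would score near zero, and the qPCR would give no warning that strength had never been tested.

I am fairly confident that the planned reading risks discarding a real contributor, since it supports only the absence of spontaneous detachment. I would make two additions. First, give all four groups a standardized load before fixation, preferably electrically evoked contractions so that motivation to swim does not matter, at an intensity that causes slight detachment in wild types. Second, include a mildly attachment-compromised positive control, such as a partial laminin knockdown. If that control detaches while treated mutants still match their siblings, moving to the next candidate is reasonable.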